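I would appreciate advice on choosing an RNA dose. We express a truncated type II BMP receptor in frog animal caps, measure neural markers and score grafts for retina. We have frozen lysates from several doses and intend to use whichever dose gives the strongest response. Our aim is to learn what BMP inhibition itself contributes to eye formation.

Your strongest response may reflect two blocked pathways, because this receptor can suppress Activin/Nodal before BMP is fully inhibited, and together these favor retina.

Blot those lysates for phospho-Smad2 and phospho-Smad1/5/8, normalize to loading, and divide by matched controls. Maximize BMP inhibition only among doses where phospho-Smad2 is detectable and within control variation. If none passes, change reagents or report dual inhibition. Published findings conflict, so confirm across clutches.

Beyond frog caps, compare retina formation with and without Activin/Nodal inhibition, since maintaining both blocks can repress eye-field genes in adherent human embryonic stem cells.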